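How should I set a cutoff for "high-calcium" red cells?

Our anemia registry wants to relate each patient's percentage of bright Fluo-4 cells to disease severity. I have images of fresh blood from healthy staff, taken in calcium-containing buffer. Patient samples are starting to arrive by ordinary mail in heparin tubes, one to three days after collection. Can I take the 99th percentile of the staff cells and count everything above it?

A healthy percentile is the usual cutoff, but yours would count mailing damage as disease. Warm heparinized cells deplete their glucose and ATP and become leaky to calcium, so even healthy ones can cross it.

Fix collection first. Request full citrate-phosphate-dextrose-adenine (CPDA) tubes, promptly chilled and shipped at 4°C without freezing. Cold slows deterioration, CPDA supplies fuel, and its chelation barely affects the fresh baseline.

Send identically handled healthy blood in each box. Wash and load with glucose and calcium, then image at a fixed time on the signal's plateau. Derive your cutoff from the traveling controls and calculate 100 × cells above cutoff / cells measured. Check hemolysis too, since the abnormal cells may burst first. Keep the existing mailed samples out of the severity analysis.

This handling has limited support, with mixed results across labs. Test patient and control blood fresh and after 24, 48 and 72 hours with intermittent shaking. Accept only delays where stored/fresh ratios depart from 1 by much less than the effect you seek.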